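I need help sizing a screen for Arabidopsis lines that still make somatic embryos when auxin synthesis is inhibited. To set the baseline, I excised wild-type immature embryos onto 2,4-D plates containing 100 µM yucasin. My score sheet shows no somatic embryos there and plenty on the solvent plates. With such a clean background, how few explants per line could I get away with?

Re-establish that baseline before sizing anything. Freshly excised embryos can all die on yucasin, so your screen might select for survival instead of embryo formation. Thriving solvent plates cannot rule this out.

Give wild-type explants one day on induction medium without inhibitor, then transfer them to yucasin or matched solvent. Score survival separately from embryos, especially as this warning rests on one lab's experience. Living explants may show only a partial reduction, which would require more explants per line. Calculate your numbers from that repeat, and treat the present zero as inconclusive.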